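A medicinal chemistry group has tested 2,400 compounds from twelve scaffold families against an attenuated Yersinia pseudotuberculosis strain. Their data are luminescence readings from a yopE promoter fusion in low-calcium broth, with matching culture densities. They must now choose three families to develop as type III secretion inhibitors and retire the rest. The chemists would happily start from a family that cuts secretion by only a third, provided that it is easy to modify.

Measure secretion for all 2,400 compounds before retiring any family.

**1. Why can't the existing readings decide this?**

Secretion inhibitors dim the reporter through feedback, which seems to require a block of roughly 70% or more. A family inhibiting by 30–50% can therefore look inert. Relaxing the cutoff is unlikely to rescue it, and gels run only on hits will never include it.

**2. How should the families be ranked?**

Treat a YopM–β-lactamase strain with each compound at about 50 µM for two hours at 37 °C in low calcium. Assay the supernatants with nitrocefin at 490 nm. Accounting for density, calculate inhibition as 1 − (compound − null)/(vehicle − null), where null is a secretion-deficient control. Rank on reproducible inhibition, aiming to resolve about 30%, after excluding toxicity and β-lactamase inhibition and confirming on gels of native Yops.

**3. What would justify ranking by luminescence?**

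The feedback threshold rests on few compounds, so your strain might behave differently. Titrate known inhibitors, including a partial one, and plot light against secretion on gels. Use the reporter only if it follows partial inhibition.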